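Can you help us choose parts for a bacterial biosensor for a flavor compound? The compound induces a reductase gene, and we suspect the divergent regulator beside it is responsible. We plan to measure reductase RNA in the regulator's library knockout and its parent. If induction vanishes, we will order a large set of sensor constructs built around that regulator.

Hold the order until you know what the knockout lacks. Its deletion might extend through the reductase promoter and first codons, so induction could vanish even if you have picked the wrong regulator.

Place the construction primers' homology arms on the parent genome and examine both strands between them. If reductase coding or control sequence is missing, label the strain a combined disruption and construct a shorter deletion inside the regulator, confirming its junctions. Buy the constructs only when induction is lost with the reductase locus intact and retained in a cassette control.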